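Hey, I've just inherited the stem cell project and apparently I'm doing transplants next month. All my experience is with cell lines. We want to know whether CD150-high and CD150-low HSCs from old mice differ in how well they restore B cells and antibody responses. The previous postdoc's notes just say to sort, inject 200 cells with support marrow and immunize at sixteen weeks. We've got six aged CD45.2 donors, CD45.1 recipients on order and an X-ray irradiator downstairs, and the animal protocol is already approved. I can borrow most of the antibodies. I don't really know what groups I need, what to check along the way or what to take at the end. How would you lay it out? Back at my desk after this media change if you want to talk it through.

I'd compare CD150-high, CD150-low and support-only groups, adding young HSCs as a benchmark if possible. Keep donors separate, with two or three recipients per subset per donor, since donors are your replicates. Expect CD150-high cells to be more myeloid-biased.

Practice the sort and injections first, and have the facility confirm the X-ray dose, typically about 9 to 10 Gy split three to four hours apart. Sort live lineage-negative, Sca-1-positive, Kit-positive, CD48-negative, CD34-low cells, taking the top and bottom thirds of the CD150-positive population. Inject 200 intravenously with 300,000 CD45.1 marrow cells within a day of irradiation. Give antibiotic water and wet food, and weigh daily for two weeks.

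Bleed every four weeks for donor B, T and myeloid chimerism. At sixteen weeks, prebleed, give 50 to 100 micrograms of NP-KLH in alum intraperitoneally, and bleed on days 7, 14 and 28. Then take serum, spleen and marrow for titers, B cell subsets, progenitors and HSC chimerism.

The catch is that support marrow also makes antibody, so serum alone can't show donor function. Measure CD45.2 NP-binding B cells and run ELISpots on sorted donor cells. If serum titers are the main endpoint, use B cell-deficient support marrow, ideally with Rag1 knockout recipients.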